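A crippled component that stays put can do more harm than a missing one. I've now read two examples.

Point mutations in the recognition domains of the enzyme DTX2 spoil its action on a substrate, yet it works with those domains cleanly deleted. Possibly the damaged domains misfold or obstruct the rest.

In yeast, a weakly binding mutant performs worse beside a heat-inactivated version of itself than when that version is depleted. The inactive resident may be occupying their partner. Both times, removal gives a different answer from damage.

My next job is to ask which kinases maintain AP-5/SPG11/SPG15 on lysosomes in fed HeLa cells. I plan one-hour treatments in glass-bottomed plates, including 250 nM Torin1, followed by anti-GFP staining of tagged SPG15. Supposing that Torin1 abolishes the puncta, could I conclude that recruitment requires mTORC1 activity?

I'd be reading inhibition as absence, although an idle protein can still take up room. Inhibited mTORC1 is my damaged domain or inactive resident, and SPG15 the possible loser. I could end up hunting for an activating phosphorylation that doesn't exist.

So no. Inhibitors do strip this complex from lysosomes within an hour, but they also trap mTORC1 there. Starvation silences and releases mTORC1, and recruitment rises. I'll add starvation, stain for mTOR, and knock down RAPTOR, which clears lysosomal mTORC1 while sparing SPG15. Exclusion is still a hypothesis, so I'll also give Torin1 after the knockdown. If trapped mTORC1 is responsible, the puncta should then survive.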